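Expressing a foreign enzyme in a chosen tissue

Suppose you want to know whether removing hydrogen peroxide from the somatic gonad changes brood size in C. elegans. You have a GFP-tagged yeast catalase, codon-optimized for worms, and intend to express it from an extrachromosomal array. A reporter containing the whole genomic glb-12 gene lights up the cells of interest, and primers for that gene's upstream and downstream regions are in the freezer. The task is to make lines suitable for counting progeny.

Most people would first put the catalase between the two flanks, perhaps adding synthetic introns to raise expression. This can yield marker-positive lines with no usable enzyme in the somatic gonad, because the glb-12 flanks drive expression there only when the native introns are also present. Synthetic introns help general expression but do not substitute. An unchanged brood size would then say nothing about peroxide.

The native introns can be supplied without recloning.

1. Check what established the expression pattern. Here it was a whole genomic gene, so that reporter does not show that the flanks suffice.
2. Amplify three short products from genomic DNA, covering intron 1, introns 2 and 3 together, and intron 4. Purify each one.
3. Mix the linear catalase cassette at 25 ng/µL with each fragment at 2–6 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Count the fragments toward total DNA if you add carrier, and inject.
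4. Include the fragments with every other construct that uses these flanks without the native introns, including an inactive catalase control.
5. Image at least ten animals from several lines, alongside the genomic reporter and lines made without fragments. Score the somatic gonad itself, since fluorescence elsewhere does not show success. Arrays are mosaic, so count broods from animals with clear expression there.

The fragments presumably work because injected DNA joins into one array, bringing intronic enhancers near the promoter. Neither this mechanism nor the responsible intron has been established, and the benefit has not been quantified, so rely on your own imaging.

Experience with the approach comes from linear PCR products. If a circular plasmid expresses poorly, try a linear cassette or build the introns into it. If you later move to single-copy insertion, put the introns inside the inserted construct.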